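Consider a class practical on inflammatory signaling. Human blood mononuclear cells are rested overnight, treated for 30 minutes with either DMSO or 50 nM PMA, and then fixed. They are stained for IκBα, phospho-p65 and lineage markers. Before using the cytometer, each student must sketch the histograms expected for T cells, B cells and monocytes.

Draw the entire T cell peak moving left for IκBα and right for phospho-p65, relative to DMSO. Do the same for B cells, but leave monocytes roughly in place. The familiar pairing of PMA with ionomycin tempts students to draw many unresponsive T cells. That pairing is needed for strong cytokine production, whereas protein kinase C, which PMA stimulates directly, can activate IκB kinase without an ionophore. Essentially all T and B cells therefore respond at this dose and time, although their shifted peaks may still overlap the controls.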